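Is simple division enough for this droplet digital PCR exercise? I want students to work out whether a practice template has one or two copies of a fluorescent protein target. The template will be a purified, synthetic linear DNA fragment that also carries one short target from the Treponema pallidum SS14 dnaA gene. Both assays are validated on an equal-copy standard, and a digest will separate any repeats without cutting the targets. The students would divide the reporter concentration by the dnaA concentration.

Yes, it is. The case that needs more care is genomic DNA from growing SS14, where a single insert near the replication origin reads about one-third to two-thirds high against the distant gene tp0574. Your template is synthetic, so it contains no partly replicated chromosomes, and you aren't using the tp0574 assay. Neither suspected source of that excess is present. Have the students divide the two concentrations as planned, calling a ratio near 1 a single copy and a ratio near 2 a double.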